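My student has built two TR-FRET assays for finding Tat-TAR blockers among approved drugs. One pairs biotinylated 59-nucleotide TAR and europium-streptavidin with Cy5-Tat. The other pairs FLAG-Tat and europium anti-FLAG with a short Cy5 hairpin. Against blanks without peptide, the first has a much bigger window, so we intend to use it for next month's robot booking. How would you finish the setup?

The brightest Tat-TAR signal can be the one least dependent on the binding site. Biotin-streavidin on either partner can generate FRET that resists even enormous competitor excesses, and long TAR keeps signaling without its bulge. Your dimmer FLAG assay is therefore more likely to reveal drugs that work.

Have your student settle it by measuring how much each 665/615 ratio drops. Replace the labeled RNA with a bulge deletion, and in other wells replace the labeled peptide with an arginine mutant. Both should approach the blank. Then add unlabeled partners, requiring competition from wild type and little from mutants. Reject any tag or RNA length that fails. Experience across buffers is limited, so streptavidin remains acceptable if it passes.

Optimize the winner by titrating both partners together and the detection reagent afterward. Use uninhibited and competitor-treated wells to calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|, and proceed above 0.5. Follow hits with gel shifts, viability tests and reporters that do and do not depend on Tat.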